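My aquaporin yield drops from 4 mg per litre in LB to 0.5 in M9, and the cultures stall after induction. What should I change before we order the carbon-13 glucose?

I'd grow the cells in LB to an OD600 of about 0.7, wash, and resuspend in a quarter of the volume of M9. Allow an hour's recovery, then induce with 0.1 to 0.2 mM IPTG at 18 to 20 °C overnight, which eases the load on membrane insertion.

Test these alongside in 50 mL unlabelled cultures:

- Add trace metals and thiamine, which plain M9 lacks.
- Double the phosphate and use baffled flasks, especially if the pH falls below 6.5.
- Use 4 g/L glucose, or 8 if a test strip shows it runs out.

If they still stall, try C43(DE3) for a T7 construct. Choose by purified protein per gram of glucose, and check incorporation by mass spectrometry on a small labelled batch before scaling up.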